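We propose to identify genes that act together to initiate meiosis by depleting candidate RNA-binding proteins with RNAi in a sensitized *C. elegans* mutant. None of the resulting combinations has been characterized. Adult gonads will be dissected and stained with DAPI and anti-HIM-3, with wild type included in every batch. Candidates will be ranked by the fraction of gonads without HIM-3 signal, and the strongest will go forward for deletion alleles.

**Hit definition.** Absent HIM-3 will only flag a condition for review. Worm germ cells can enter meiosis without detectable HIM-3 in a particular mutant background, and these untested combinations need checking for the same behavior. Otherwise, we could rank loss of a stain as loss of entry.

**Procedure.** Anti-REC-8 will be added to every sample, and gonads will be read from the distal tip.

1. Where REC-8, HIM-3 and nuclear shape agree, that panel will determine the call.
2. Batches in which wild type lacks HIM-3 will be repeated after the staining is fixed.
3. Where only the treated worms lack HIM-3, despite reduced nucleoplasmic REC-8 and crescent nuclei, we will verify penetration with anti-GLH-2 and stain for phosphorylated SUN-1. A positive zone will count as entry. Otherwise, the condition will remain undecided pending another marker.

**Ranking.** A gonad will count as blocked only if nucleoplasmic REC-8 persists throughout without meiotic morphology or marker staining. Candidates will advance according to the fraction of gonads meeting that definition.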